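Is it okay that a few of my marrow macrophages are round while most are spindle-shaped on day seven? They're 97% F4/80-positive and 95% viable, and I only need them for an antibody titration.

Yes, that's normal. Day-seven marrow macrophages are usually a mix of shapes, and round ones are often just dividing or less spread. At 97% F4/80-positive and 95% viable, yours are ready to use.

Assuming the titration is for flow cytometry:

- Lift them with cold PBS containing 2 to 5 mM EDTA, since trypsin can damage some epitopes.
- Block Fc receptors with anti-CD16/32, unless that is your target, and include a viability dye.
- Run six to eight twofold dilutions, starting at about twice the recommended concentration, with cell number and volume held constant.
- Include unstained cells, because macrophages are quite autofluorescent.

Choose the lowest concentration that gives a near-maximal stain index. If nearly all the cells express your target, mix in some negative cells so you can judge separation.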